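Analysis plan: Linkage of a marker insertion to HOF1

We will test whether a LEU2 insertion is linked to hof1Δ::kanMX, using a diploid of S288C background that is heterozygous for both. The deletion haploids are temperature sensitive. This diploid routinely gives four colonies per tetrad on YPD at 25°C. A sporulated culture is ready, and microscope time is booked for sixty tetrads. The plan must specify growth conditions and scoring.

The conventional first choice is to dissect on YPD at 25°C, and we will do so. That choice fails when rich medium itself prevents mutant spores from growing. This happens with hof1Δ in W303, where spores die on YPD at 25°C but mostly grow on synthetic glucose plates. Our diploid already yields all four spores on YPD, including the two that carry the deletion, so there is no reason to change medium.

Plates will be incubated until the smaller colonies can be scored, then replicated to YPD with G418 and to medium lacking leucine, both at 25°C. We will report overall viability and the number of deletion colonies divided by the number of wild-type colonies, which should be close to one.

Complete tetrads in which both markers segregate 2:2 will be classified as parental ditype, nonparental ditype or tetratype. Unlinked markers should give the two ditypes equally often. We will conclude that the markers are linked if parental ditypes are in excess by a one-sided exact binomial test at the 0.05 level.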